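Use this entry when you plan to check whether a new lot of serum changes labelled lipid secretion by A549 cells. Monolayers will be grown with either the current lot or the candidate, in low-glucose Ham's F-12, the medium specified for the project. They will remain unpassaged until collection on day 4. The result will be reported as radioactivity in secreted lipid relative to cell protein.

1. Keep the scheduled day. Waiting until day 7 pays in low-glucose DMEM, where secretion peaks then before declining in older cultures. This assay uses F-12, in which output slips slightly between days 4 and 7, so waiting gains nothing.
2. On day 2, switch to serum-free F-12 containing 0.5 µCi/mL carbon-14 acetate, to label new lipid for 48 hours.
3. On day 4, count the lipid extracted from cleared medium and divide by cell protein to allow for growth differences. Compare the lots on those values.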